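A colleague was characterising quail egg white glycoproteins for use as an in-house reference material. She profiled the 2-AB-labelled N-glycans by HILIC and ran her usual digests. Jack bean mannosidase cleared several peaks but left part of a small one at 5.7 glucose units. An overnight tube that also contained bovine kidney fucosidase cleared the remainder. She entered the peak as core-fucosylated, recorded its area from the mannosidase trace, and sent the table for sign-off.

This entry should not be approved yet. Core fucose would not explain the resistance to mannosidase, but a terminal GlcNAc would. Fucosidase purified from kidney can bring along as much as about 0.2% β-N-acetylglucosaminidase, which over a night may strip that residue and let mannosidase finish the job. Her traces would look the same with no fucose present.

She should incubate a new portion with glucosaminidase only, beside an untreated control. A move from 5.7 to about 5.2 units would support a GlcNAc cap. She also needs the peak's mass, because a capped glycan could still carry fucose. The residues add 203.08 Da for GlcNAc and 146.06 Da for fucose. A half-unit shift with fucosidase alone would settle nothing, since either loss produces it.

Contamination is only the probable cause. She can check by seeing whether her vial removes GlcNAc from a fucose-free standard under identical conditions. Meanwhile, the entry should read "possibly GlcNAc-terminated, fucosylation not established", with its area taken from the undigested trace.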